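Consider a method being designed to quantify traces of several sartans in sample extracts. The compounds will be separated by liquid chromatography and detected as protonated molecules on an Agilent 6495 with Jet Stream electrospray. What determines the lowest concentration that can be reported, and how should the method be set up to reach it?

Peak area follows A = kcV, where c is concentration, V is injection volume and k is the response per amount injected. Because the detector sees only ions, k depends on the mobile phase being sprayed.

For most sartans, on at least one instrument of this design, k is about ten times larger with 1 mM ammonium fluoride than with 0.1% formic acid. At fixed c and V, the habitual acid thus yields about a tenth of the area.

The quantification limit also depends on noise. Taking a signal-to-noise ratio of ten as the threshold gives LOQ ≈ 10c/(S/N). Extracts can change both signal and noise, so tenfold more area need not mean a tenfold lower limit.

It follows that S/N must be measured in an extract. Spike one at 5–10 ng/mL and make triplicate 2 µL injections with each additive. Hold the column, gradient and source constant, flush between additives, and widen the acquisition windows. Compare area and S/N on each weaker transition. Build the method on ammonium fluoride, reverting to formic acid only if the limiting compounds gain no S/N.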